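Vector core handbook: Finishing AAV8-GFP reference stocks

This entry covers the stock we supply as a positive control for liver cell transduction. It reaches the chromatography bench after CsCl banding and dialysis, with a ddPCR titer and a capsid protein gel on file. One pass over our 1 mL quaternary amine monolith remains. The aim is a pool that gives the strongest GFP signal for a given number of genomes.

The chromatogram arises as salt releases capsids according to their surface charge. Full particles with exposed, negatively charged VP1 N-termini survive CsCl banding and elute late, but resolving them takes magnesium.

1. Prepare 20 mM Tris-HCl (pH 9.0), 1% sucrose, 0.001% poloxamer 188, and **10 mM MgCl₂**, with and without 1 M NaCl. This step matters most, because omitting magnesium buries these particles in the main peak, beyond the reach of tail trimming. Do not substitute 2 mM, which is unproven for AAV8.
2. Dilute the stock in buffer lacking both NaCl and magnesium, so that loading conductivity stays low.
3. Equilibrate and wash with magnesium present, then ramp to about 250 mM NaCl to separate the empty, main, and late peaks.
4. Pool only the main peak, judging by position, because the late peak's mixed contents make A260/A280 ambiguous.
5. Neutralize straight away, because days at high pH delay normal capsids too.
6. Assay several equal genome doses, because support for a potency benefit is limited. Expect roughly 20% improvement at most.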